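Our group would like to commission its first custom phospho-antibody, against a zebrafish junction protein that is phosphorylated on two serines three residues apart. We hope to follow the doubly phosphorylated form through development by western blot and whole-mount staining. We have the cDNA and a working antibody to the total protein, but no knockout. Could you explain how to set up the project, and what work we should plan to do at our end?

I'd commission an affinity-purified rabbit polyclonal against the doubly phosphorylated peptide, allowing four to six months plus validation. The main difficulty is removing antibodies that recognize just one phosphate. First check that both occur on the same molecule, ideally by mass spectrometry, and compare the region with zebrafish paralogs.

Ask for a peptide of 12 to 15 residues centered on the serines, with a terminal cysteine for KLH coupling. Order the unphosphorylated and both singly phosphorylated versions too, all at least 90% pure. Immunize three or four rabbits, since responses vary, and choose them by screening preimmune sera on embryos for low background.

Have the supplier test bleeds by ELISA against all four peptides, purify each good serum separately on the double phosphopeptide, and deplete against the other three. Put this in the quote, because standard packages often deplete only against unphosphorylated peptide. Request the leftover serum and peptides.

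Meanwhile, make tagged wild-type, both single alanine and double alanine constructs. Express them in embryos, starting around 100 pg of mRNA, or in cells that phosphorylate the sites. Ideally only wild type will react. All four should show with your total antibody, and lambda phosphatase should erase the phospho signal. Add peptide dot blots, since mutating one serine can prevent phosphorylation of the other.

If a single mutant reacts, run it beside tagged wild type on a Phos-tag gel to see whether the band carries just one phosphate. A diphospho myosin light chain antibody can look specific on native lysates and in staining, yet detect the singly phosphorylated S19A mutant on blots. Yours may not do this, and the alanine itself might permit binding, so check the matching singly phosphorylated peptide before rejecting a serum.

For westerns, deyolk embryos cold, lyse with phosphatase inhibitors, block in BSA and start at 1 µg/ml antibody, normalizing to your total antibody at each stage. Validate whole mounts separately at 2 to 5 µg/ml, comparing 4% paraformaldehyde with 2% TCA fixation. Look for junctional signal that overlaps total protein, disappears with phosphatase and is competed only by the double phosphopeptide. F0 CRISPR embryos can stand in for a knockout, although maternal protein may persist early.

If no serum is selective enough, Phos-tag blots with your total antibody may still give you the time course. A rabbit monoclonal is worth the extra cost if you need years of consistent supply.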